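Durable tags report their journeys as well as their origins, so position alone can mislead.

A fluorescent probe that binds receptors on a worm neuron's surface goes on shining after the cell swallows them. Much of the apparent surface signal probably comes from within, and a second tag on the receptor helps to establish what is being seen.

Puromycin marks freshly made protein, but treating only a neuron's cell body also yields marks far down its axon. The route is uncertain, and the axon seems to make more than it does. Both tags end up beyond the compartment they are taken to represent.

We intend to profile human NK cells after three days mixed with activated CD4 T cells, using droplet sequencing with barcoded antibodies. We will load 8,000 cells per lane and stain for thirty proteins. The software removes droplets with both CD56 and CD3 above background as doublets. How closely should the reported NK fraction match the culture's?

The filter treats one protein as evidence of an entire cell, although there has been time for that protein to relocate. With CD3 as the tag and the NK surface as its new compartment, a lone NK cell could be deleted as a pair. The reported fraction would then be too low.

NK cells acquire CD3 in these cultures, and strict exclusion undercounts them by cytometry. The loss with barcodes is a suspicion to check. Suspend the filter, and identify NK cells by CD56 with NKp46 or CD16. Compare the CD3-dim ones with T cells for CD5, CD4 and CD40LG transcripts, which true doublets should contain and lone NK cells should largely lack. Keep dim populations that pass, and recalculate the fraction.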